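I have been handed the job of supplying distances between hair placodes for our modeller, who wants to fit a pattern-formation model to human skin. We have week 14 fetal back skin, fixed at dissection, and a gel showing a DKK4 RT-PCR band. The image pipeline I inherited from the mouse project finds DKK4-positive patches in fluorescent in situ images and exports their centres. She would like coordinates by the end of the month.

My coordinates depend on the marker, and DKK4 will probably show nothing in uncultured human placodes. That band could come from trace RNA. I would be giving her distances between background specks, so I will segment on EDAR and confirm with SHH.

Since the evidence is thin, I will still check DKK4, validating its probe on fresh human explants given 250 ng/mL WNT3A and 500 ng/mL RSPO2 for about 20 hours, against vehicle. Signal there with blank native placodes means below detection. Culture induces DKK4, so no explant coordinates go into her model.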